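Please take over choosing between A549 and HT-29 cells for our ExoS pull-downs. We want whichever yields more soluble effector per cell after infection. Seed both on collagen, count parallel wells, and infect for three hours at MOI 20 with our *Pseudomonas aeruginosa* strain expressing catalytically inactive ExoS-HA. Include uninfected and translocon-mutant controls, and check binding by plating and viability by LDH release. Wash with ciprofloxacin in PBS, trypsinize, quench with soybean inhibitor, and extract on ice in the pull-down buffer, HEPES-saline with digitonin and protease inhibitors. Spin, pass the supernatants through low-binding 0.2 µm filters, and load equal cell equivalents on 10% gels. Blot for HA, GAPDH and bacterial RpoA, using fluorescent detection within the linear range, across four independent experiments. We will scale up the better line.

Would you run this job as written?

We want ExoS that has entered a host cell and ends up soluble in the pull-down buffer, so let's see what else could contribute to the HA band. Effector secreted into the medium or stuck to cell surfaces should be removed by washing and trypsin. Soybean inhibitor then stops the trypsin before we open the cells, protecting the internal pool. The translocon mutant reveals whatever signal survives without injection.

Attached bacteria hold their own ExoS, which matters if one line binds more of them. However, digitonin acts on cholesterol-rich membranes and should leave bacteria largely intact, while ciprofloxacin does not directly attack their walls. Spinning and filtering remove them, RpoA reports leakage, and plating shows differences in binding. That route is well covered.

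Next, we could lose genuine effector. ExoS associates with host membranes, so some may stay in the pellet, and that share could differ between lines. This would undermine a comparison of total injection, but we are choosing by soluble yield in the very buffer we will use. Effector in the pellet is unavailable for pull-downs anyway. Adsorption to low-binding filters should be small and similar for both extracts.

Cells might also leak or detach before harvest. Inactive ExoS reduces toxicity, although any other effectors in the strain could still cause rounding. LDH reports leakage, and GAPDH would reveal substantially poorer recovery, including incomplete release of the more tightly clustered HT-29 cells. Finally, the lines may differ in size and GAPDH content, but counted cell equivalents give us the right denominator, and linear fluorescence keeps the bands comparable.

I would run the job as written and scale up the line giving more soluble ExoS-HA per cell. I am fairly confident that the risk of a misleading choice is low, because the plausible contaminants have controls and the remaining losses belong to the preparation we actually intend to use. The winner will be the better source of material, whether or not it receives more effector overall.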